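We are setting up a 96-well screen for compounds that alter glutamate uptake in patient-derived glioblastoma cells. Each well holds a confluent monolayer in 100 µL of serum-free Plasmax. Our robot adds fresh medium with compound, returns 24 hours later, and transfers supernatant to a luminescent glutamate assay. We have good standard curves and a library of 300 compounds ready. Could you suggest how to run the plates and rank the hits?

Move the robot's collection much earlier. Monolayers like yours can strip the medium's roughly 100 µM glutamate within about 3 hours, leaving wells nearly empty for the next 21. Even a compound that halved uptake could look just like vehicle by morning, and one that accelerated it would be invisible.

Experience with this differs from lab to lab, so begin with a pilot at your screening density and volume. Collect separate vehicle wells and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours. Fit the opening linear drop, making sure that several points are well above the assay floor and that omitting the last barely moves the slope. If either check fails, collect sooner or add more medium.

Then screen at a time within that stretch, such as when vehicle wells retain half their glutamate, and keep the interval equal across plates. Rank compounds by uptake relative to vehicle. Uptake in nmol per hour per mg is the cell-free-corrected fall in µM per hour, multiplied by 0.1 mL and divided by mg of protein. Confirm hits with an early time course.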